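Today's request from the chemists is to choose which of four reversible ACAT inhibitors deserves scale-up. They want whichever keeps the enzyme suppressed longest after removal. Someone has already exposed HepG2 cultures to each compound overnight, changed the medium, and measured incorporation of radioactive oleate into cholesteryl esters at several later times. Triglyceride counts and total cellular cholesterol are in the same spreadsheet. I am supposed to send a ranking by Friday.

The obvious ranking uses time to regain control labeling, but that confounds drug departure with substrate buildup. Each inhibitor lets cholesterol pool near ACAT, so partly inhibited cells can look fully recovered. Neither triglyceride counts nor total cholesterol tracks that local pool.

Before recommending anything, I want all four compared at saturating cholesterol. I will repeat the washout and dissolve cells at each time in 2.5% CHAPS, 1 M KCl, 50 mM Tris and 1 mM EDTA. Each 10 µL portion goes into 100 µL of micelles made from 1.8 mM cholesterol, 11.1 mM phosphatidylcholine and 9.3 mM taurocholate. After five minutes on ice, it gets roughly 10 nmol labeled oleoyl-CoA with albumin for ten minutes at 37°C. My readout is the TLC-purified ester, less blank, per milligram of protein, relative to matched vehicle.

Inhibition can persist through this preparation, as K-604's does, but dilution might weaken ours. Each compound must therefore show dose-dependent inhibition without washout. Then I can rank by recovery time, allowing that tight, hydrophobic binders may outlast eight hours.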